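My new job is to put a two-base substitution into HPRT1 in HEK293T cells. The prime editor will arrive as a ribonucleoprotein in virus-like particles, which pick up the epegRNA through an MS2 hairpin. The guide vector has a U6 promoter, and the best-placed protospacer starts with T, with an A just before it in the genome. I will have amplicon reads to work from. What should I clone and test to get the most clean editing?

My reflex is to put a G in front of that T for the promoter. That would give me 21 nucleotides with a mismatched first base, and in this system such guides edit about three- to fivefold less at some targets. The range comes from very few sites, so I need to measure mine. Weaker Cas9 binding, slower target opening and nicking, or a changed amount of usable guide in the producers might explain it. The cause is unresolved, but my plan doesn't depend on it.

The choice that matters most is to use exactly the 20 bases upstream of the PAM, starting T included. I'll also build a version with that T changed to G and positions 2–20 untouched, which on limited evidence does about as well. The 21-base version will be my comparator.

Before ordering, I'll inspect the software output, the cloning overhang and the vector, since any of them could slip a G back in.

I'll produce and concentrate all three preparations side by side in the same way, then apply a replicated dose series at matched volumes. At 72 hours I'll collect DNA for sequencing. My score will be the fraction of aligned reads with the correct edit and no indel. I'll compare doses below saturation, because a plateau can hide a difference.

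If all three edit badly, I'll transfect some recipient wells with guide plasmid and others with editor plasmid, add particles 24 hours later, and compare with particles alone. If only the guide plasmid rescues editing, guide supply is limiting, although I won't know whether to blame loading, delivery or lifetime.

I'll start with the native spacer and take forward whichever 20-base design edits better. The extended one stays only if it wins by more than my replicates scatter.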